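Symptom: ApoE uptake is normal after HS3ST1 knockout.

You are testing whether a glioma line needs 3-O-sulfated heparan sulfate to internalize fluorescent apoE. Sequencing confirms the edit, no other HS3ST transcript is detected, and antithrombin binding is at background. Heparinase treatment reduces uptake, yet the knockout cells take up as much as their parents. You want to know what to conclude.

Likely cause: This pattern can arise either because apoE does not need 3-O-sulfate or because it uses 3-O-sulfated sites that survived. Antithrombin reports only certain motifs, and undetected transcripts do not guarantee absent products. Both controls can therefore be negative while the bulk of the modification remains. Few data show how common this is, so test your clone.

Check: Treat about four million cells per genotype with protease, spike in a carbon-13-labeled recovery standard, purify by anion exchange, and desalt. Add labeled oligosaccharides representing several 3-O-sulfated motifs, digest with heparin lyases I and II, then add labeled disaccharides. Tag with 2-aminoacridone and measure both disaccharides and tetrasaccharides by LC-MS/MS, because many sites resist complete digestion. Calculate amount as (native area / standard area) × standard added. Compare individual species and totals, and inspect recovery and N-, 2-O- and 6-O-sulfation. Blocking with antithrombin cannot substitute, since it misses the same sites as staining.

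Resolution: Rule out a requirement only for structures that vanished. Until you have measured them, report that apoE uptake does not need HS3ST1-dependent, antithrombin-binding sites and that other 3-O-sulfated structures are untested.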